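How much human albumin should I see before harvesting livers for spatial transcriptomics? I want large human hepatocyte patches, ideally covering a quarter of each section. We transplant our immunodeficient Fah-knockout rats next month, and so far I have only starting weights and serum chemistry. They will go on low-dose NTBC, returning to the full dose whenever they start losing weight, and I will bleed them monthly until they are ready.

Aim for roughly 1.5 to 2 mg/mL, confirmed by staining. That takes around seven months with retrorsine pretreatment, and your rats may not live that long if rescue waits for weight loss, which can miss serious liver injury. Even low-dose NTBC becomes lethal when prolonged. Schedule the bottles instead: 0.2 mg/L for 7 days, then 5 mg/L for 4, repeating from one week before surgery. Rescue ailing rats sooner, never later, as nine-day stretches can kill about half. These figures are provisional, so first verify the cycle in a few untransplanted animals.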